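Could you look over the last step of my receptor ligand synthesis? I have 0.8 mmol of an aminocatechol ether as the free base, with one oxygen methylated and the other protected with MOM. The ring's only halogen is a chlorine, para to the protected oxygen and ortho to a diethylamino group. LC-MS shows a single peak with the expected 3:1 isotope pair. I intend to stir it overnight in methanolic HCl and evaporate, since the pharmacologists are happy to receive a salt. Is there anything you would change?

Your plan is suitable as written. This arrangement of donor groups deserves attention when the halogen is bromine. Such an electron-rich ring can apparently give up bromine reversibly in acid, and chloride then produces a chlorinating mixture, leaving debrominated and chlorinated impurities. The remedy in that case is to match the acid to the ring halogen by generating HBr from acetyl bromide and methanol.

Your ring carries chlorine, so there is no bromine to lose, and HCl already matches it.

Dissolve the free base in about 8 mL of dry methanol and cool it in ice. Add enough methanolic HCl to protonate the nitrogen and leave a few equivalents over. Let the solution warm, stir it overnight, and confirm that the MOM ether has been consumed. Then evaporate and dry the hydrochloride under vacuum.

Run the normal NMR and LC-MS characterization. Before handing over the sample, obtain an elemental or chloride analysis so that the pharmacologists use the right formula weight for their stock solutions.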